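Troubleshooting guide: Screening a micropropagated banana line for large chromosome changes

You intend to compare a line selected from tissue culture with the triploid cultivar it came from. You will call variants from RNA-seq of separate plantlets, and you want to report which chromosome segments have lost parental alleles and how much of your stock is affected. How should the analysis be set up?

Compare every sample with the parent group on its own, and do not require replicates to agree. Plantlets of one line can carry different megabase-scale losses, and individual plants can be chimeric. An agreement filter needs only one sample with the alleles intact to discard a loss, even one present in about 90% of the stock.

1. Use two to four samples of the line and four of the parent. Pool any repeat libraries made from one extract.
2. Select sites heterozygous in all parent samples. Require depth above 10 and more than five reads for each called allele.
3. For each sample, plot the sites that become homozygous along each chromosome.
4. Retain clusters that span neighboring genes, including those seen only once. Drop isolated low-depth calls whose neighbors show parental ratios.
5. Measure background by comparing each parent sample with the other three.
6. Confirm clusters above that background in genomic DNA, because silencing can resemble loss in RNA.
7. Estimate prevalence from the root DNA of about 50 plantlets. This sampling scheme, including the next step, is a recommendation that has not been weighed against others.
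8. From each of three plants, genotype three leaves, one stem, one rhizome and three roots, with matching parent controls. Roots can show essentially complete loss while leaves and stems retain some of the allele.

If you have already filtered for agreement, rerun the data through these steps. Should no extra clusters rise above background, keep the earlier result without calling the line uniform. A few samples can miss other types, and chimeric plants can match one another.

Reserve the agreement rule for point markers used to identify a cultivar. Report large losses sample by sample, with their frequency and organ distribution taken from DNA.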